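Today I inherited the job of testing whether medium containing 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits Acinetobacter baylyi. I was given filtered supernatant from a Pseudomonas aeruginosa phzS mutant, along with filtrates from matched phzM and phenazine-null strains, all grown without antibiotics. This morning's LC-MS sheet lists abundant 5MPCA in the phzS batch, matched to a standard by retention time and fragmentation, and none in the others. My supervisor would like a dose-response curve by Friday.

The first thing to settle is whether the tube contains the compound. A phzS genotype alone would not tell me, since overnight supernatants from such mutants can have little 5MPCA. Then normal growth would be a false negative, and inhibition could come from something else. Results are mixed from lab to lab, which is why each source needs checking. With an empty batch, I would turn to E. coli carrying phzA-G, phzM and a late-frameshifted phzS, grown under selection at 30 °C, and add 5 mM dithiothreitol to its filtrate.

Here the compound was identified this morning in the very batch I will use. The concern does not apply, and I will proceed with the mutant filtrate.

1. I will start today, because 5MPCA spontaneously forms red derivatives, and plate a little of each filtrate to confirm sterility.
2. I will prepare twofold dilutions in LB, beginning with undiluted material.
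3. I will dilute both control filtrates identically. The phenazine-null sample accounts for depleted nutrients and unrelated secretions, while the phzM sample also accounts for the precursor, phenazine-1-carboxylic acid.
4. I will add the same small inoculum to every test well, using three independent Acinetobacter cultures, and include fresh-LB growth controls.
5. I will leave a blank uninoculated at every dilution so that pigment is not counted as cells.
6. I will incubate at 30 °C with vigorous shaking, since activity needs oxygen, and record optical density at 600 nm overnight.
7. I will subtract the blanks, divide growth by that in the equally diluted phzM filtrate, and plot the ratio against filtrate fraction.

Friday's report will include the LC-MS sheet and describe the response to filtrate containing 5MPCA and its derivatives. Any later batch will get its own measurement before I use it.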